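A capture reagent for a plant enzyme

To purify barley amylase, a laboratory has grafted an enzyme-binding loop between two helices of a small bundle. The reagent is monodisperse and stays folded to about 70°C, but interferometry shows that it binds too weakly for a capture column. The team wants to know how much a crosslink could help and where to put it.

Suppose a fraction f of free reagent P has binding-competent geometry. With enzyme E, intrinsic KD = f[P][E]/[PE]. Titrations count all free reagent, so apparent KD = intrinsic KD / f.

Melting curves report folding, leaving f unknown. If splayed helices keep f below 0.1, realignment could improve affinity over tenfold. Stiff helices transmit constraints, so a remote disulfide could outperform one beside the loop.

Therefore, test a pair joining the loop-bearing helices' far ends, a junction pair and a loop-to-remaining-helix pair. This mechanism is inferred, so measure each variant's binding against the parent.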